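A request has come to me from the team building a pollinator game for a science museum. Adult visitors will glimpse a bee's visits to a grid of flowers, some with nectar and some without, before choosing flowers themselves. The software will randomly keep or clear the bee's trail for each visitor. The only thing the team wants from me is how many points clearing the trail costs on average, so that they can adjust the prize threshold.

Would I need to sort the visitors by strategy? I would if I were explaining the gap as forgetting, because in timed grid searches a minority of adults copy a hidden demonstration whole, misses included, while remembering every location. But the team wants only the size of the change in score. Points lost through copying count just as much as points lost in any other way, and random assignment gives a fair estimate of that total. I'll keep all visitors in and send the difference in mean scores with its confidence interval.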